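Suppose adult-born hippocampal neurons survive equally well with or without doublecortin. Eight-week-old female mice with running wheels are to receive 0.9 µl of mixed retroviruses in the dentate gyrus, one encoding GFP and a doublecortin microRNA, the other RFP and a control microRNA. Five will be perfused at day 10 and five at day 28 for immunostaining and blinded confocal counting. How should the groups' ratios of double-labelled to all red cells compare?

I'll start with what this ratio relies on. Retroviral co-labelling was worked out on dividing progenitors in the rodent dentate gyrus. It needs cells that divide around the time of injection, frequent uptake of both viruses, and stable expression afterwards. Young running mice supply plenty of dividing progenitors, and the viruses integrate, so this material suits it well. Double-labelled cells carry the knockdown, while red-only cells are controls from the same injection. With the same virus mixture in both groups, differences in labelling efficiency largely cancel.

Could day 10 be too late for a baseline? Doublecortin appears early, so if losing it killed cells in the first week, both groups could show the same depleted ratio. That would require the extra death to be essentially over by day 10, although doublecortin expression and natural cell selection both continue well beyond then. More decisively, I'm assuming equal survival, so there is no early excess loss to hide. This only limits the reverse inference, since a flat ratio would speak directly to survival between days 10 and 28.

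I also wonder whether the reporters could drift apart. GFP would have to be silenced or missed in a substantial share of red cells at just one time point to shift the ratio. Ten days is ample for both proteins to accumulate, and immunostaining helps recover dim cells, so I expect little distortion.

I therefore expect the ratio of double-labelled to all red cells to be about the same at days 10 and 28. Absolute counts will probably fall as newborn neurons die naturally, even with running, but both populations should shrink proportionally. The shared value depends on co-infection efficiency and need not be one half. If it is 0.4 at day 10, for example, it should remain near 0.4 at day 28.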